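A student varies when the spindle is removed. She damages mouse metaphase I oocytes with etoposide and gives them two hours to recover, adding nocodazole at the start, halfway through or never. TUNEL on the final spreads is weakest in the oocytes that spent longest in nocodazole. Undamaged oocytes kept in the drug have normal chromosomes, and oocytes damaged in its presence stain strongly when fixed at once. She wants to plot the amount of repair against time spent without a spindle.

Question 1. Can she use loss of TUNEL signal as her measure of repair?

She cannot do so yet. Damaged bivalents recovering without microtubules lose their cruciform shape and their normal cohesin and condensin patterns. Their signal can fall below that of repairing controls even though much damage remains, so her plot could point the wrong way. She should treat the drop as probable under-detection. Restricted access for the labelling enzyme is the inferred cause, and no correction factor is established.

Question 2. Why do her controls fail to settle the matter?

The disorganisation needs both damage and spindle loss, and it develops during recovery. One control lacks the damage, and the other lacks the recovery. She must validate the assay in oocytes that were damaged and then recovered in nocodazole. That includes the halfway group, where she cannot assume how large the effect will be.

Question 3. What procedure would give a defensible plot?

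First, she should collect undamaged and freshly damaged oocytes with and without the drug, plus recovered oocytes from every schedule, saving some of each for comets.

Second, she should score the fractions of cruciform bivalents and normal SMC3 and SMC4 axes, distrusting TUNEL comparisons across differing structures.

Third, and most importantly, she should measure damage by alkaline comet, where lysis makes enzyme access irrelevant. This also detects single-strand lesions, so double-strand claims need neutral comets too.

Fourth, she should plot (recovered − undamaged)/(freshly damaged − undamaged) for each assay, schedule and replicate. Better repair requires comet agreement, whereas weak TUNEL with persistent tails and disorganised bivalents indicates missed damage. TUNEL alone cannot prove impairment either.

Finally, she should check whether nocodazole blunts the damage-induced rise in the chromosome-to-pole ratio of phosphorylated MDC1, and include taxol, which stabilises microtubules and lessens structural disruption, as a contrast.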